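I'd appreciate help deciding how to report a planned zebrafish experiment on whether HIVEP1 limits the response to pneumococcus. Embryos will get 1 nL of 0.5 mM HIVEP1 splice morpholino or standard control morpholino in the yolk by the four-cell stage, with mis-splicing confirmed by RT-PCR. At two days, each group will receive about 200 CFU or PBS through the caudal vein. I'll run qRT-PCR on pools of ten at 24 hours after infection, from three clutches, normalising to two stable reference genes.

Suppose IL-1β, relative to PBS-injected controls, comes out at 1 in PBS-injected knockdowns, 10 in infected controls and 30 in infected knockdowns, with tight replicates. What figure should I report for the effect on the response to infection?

Let's put the four groups in a square. Controls go from 1 with PBS to 10 with bacteria, a tenfold induction. Knockdowns go from 1 to 30, a thirtyfold induction. The effect on the response is the ratio of those inductions, which is three.

Before accepting that, we should ask whether the morpholino itself causes inflammation. Morpholinos can provoke stress and innate immune transcripts, and if that had raised resting IL-1β threefold, the apparent enhancement would vanish on this scale. But we have measured that baseline, and it is 1. Both groups also receive the same morpholino dose, roughly 4 ng, and the same caudal vein injection. A sequence-specific effect that appears only during infection remains conceivable, and a second morpholino or a mutant would strengthen the attribution to HIVEP1, but nothing here suggests that background inflammation is inflating our number.

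We might also ask whether knockdowns carry more bacteria by 24 hours. With matched inocula, any such difference would be a consequence of the treatment, so it would affect our explanation without changing the measured effect. We would need bacterial counts before claiming that the embryos respond more strongly per bacterium, but we don't need them to describe their response to the same challenge.

So we report a threefold greater induction of IL-1β mRNA in HIVEP1 knockdowns at 24 hours after infection, thirtyfold versus tenfold, with no change in PBS-injected embryos. Subtracting baselines instead gives 29/9, or about 3.2, which tells the same story. We show all four groups and take the confidence interval from the knockdown-by-infection interaction on the ΔCt scale, about 1.6 cycles, with clutch as a block. The result supports HIVEP1 limiting the IL-1β response to pneumococcus.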